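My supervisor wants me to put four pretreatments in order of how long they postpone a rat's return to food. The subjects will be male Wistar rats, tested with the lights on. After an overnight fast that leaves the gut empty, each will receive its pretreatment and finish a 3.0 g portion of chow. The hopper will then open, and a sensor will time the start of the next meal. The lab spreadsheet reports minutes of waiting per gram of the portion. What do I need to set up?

Minutes per gram is the satiety ratio, so I should think about whether it suits this design. It mispredicts waits in male Wistar rats feeding freely on chow during the light phase, where the animals pick meals of very different sizes. There, gut fullness calculated from the whole run of bouts does better. That could be because earlier food is still in the gut, or simply because the fullness fit uses all meals and does not force the wait to be proportional to size.

My rats will each eat 3.0 g on an empty gut. Nothing is left from earlier meals, and there is no range of sizes to predict across. Every wait gets divided by the same number, so the ratio has to order the groups exactly as the waits do. That is arithmetic, and it holds whichever explanation is right. Calculated fullness would just be the same 3 g or so for everyone.

My steps are these:

1. I will assign the rats at random to the four pretreatments and spread the groups evenly across testing times.
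2. I will decide beforehand what counts as the start of a new meal, and use that definition for every rat.
3. I will note when each rat finishes its portion and when it begins the next meal. The difference is its interval.
4. I will divide each interval in minutes by 3.0 g, as the spreadsheet already does.
5. I will summarize each group with a mean and confidence interval, counting each rat once, and compare the groups with our usual statistics.
6. I will list the pretreatments from highest ratio to lowest, stating the portion size alongside so that readers can recover the minutes.

The job needs no emptying constant and no comparison of models. I will use the spreadsheet as it stands.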